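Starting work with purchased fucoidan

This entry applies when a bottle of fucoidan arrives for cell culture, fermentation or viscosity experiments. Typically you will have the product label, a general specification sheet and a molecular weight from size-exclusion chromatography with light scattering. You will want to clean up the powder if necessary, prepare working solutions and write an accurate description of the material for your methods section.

Confirm that each lot contains fucose and sulfate before you purify, dose or describe it. A product can contain no detectable fucoidan and still give a plausible molecular weight, so that number cannot vouch for the label.

1. Sample the powder as received. Dialysis cannot rescue a product without the polymer, and it removes small molecules that would tell you what you bought.

2. Take an infrared spectrum as a quick screen. Absence of the sulfate band around 1210–1260 cm⁻¹ is a strong warning. A band near 1620 cm⁻¹ suggests uronic acids. Bands at 1000–1100 cm⁻¹ prove little, because mannitol produces them too.

3. Release the sugars by hydrolyzing 10 mg in 2 M trifluoroacetic acid at 120 °C for two hours. Dry, redissolve and filter, then use anion-exchange chromatography with pulsed amperometric detection. Include fucose, glucose, mannitol and uronic acid standards, plus an unhydrolyzed aliquot to expose free sugars.

4. Express each sugar per gram of powder, because its share of detected sugars is not mass purity. Fucose should be a major component. Mannuronic and guluronic acids indicate alginate.

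5. Quantify carbon and sulfur by combustion, using plasma emission spectrometry for trace sulfur. Estimate sulfates per sugar as 2.25 × (%S/%C), which assumes six-carbon residues and that all sulfur is bound sulfate. A value near zero argues against fucoidan.

6. Check that the three methods agree. There are no validated cutoffs, so include a verified fucoidan if possible. Replace material lacking fucose or sulfate, and call material dominated by other components a mixture.

7. Interpret molecular weight last. Until identity is confirmed, write "sold as fucoidan, identity unverified," give the lot and mass concentration, and omit molarity, which might describe the wrong substance.

If you lack the instruments, outsource the tests or obtain lot-specific composition data. Independently characterized lots need no retesting. Passing does not guarantee biological activity.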